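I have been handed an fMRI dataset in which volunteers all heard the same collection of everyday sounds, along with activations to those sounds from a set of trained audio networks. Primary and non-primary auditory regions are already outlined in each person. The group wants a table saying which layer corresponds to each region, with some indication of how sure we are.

My first thought is to pick winners by regression and bootstrap over listeners. But that only tells me whether other listeners would give the same answer under the same metric. Regression reweights units and can ignore features the brain lacks, whereas representational similarity analysis (RSA) counts them against a layer. A winner could replicate almost perfectly and still move when I switch. Neither metric is established as correct, so I need both.

For regression, I will fit cross-validated ridge models from time-averaged activations to each voxel. The score is the squared held-out correlation divided by the product of the measured and predicted responses' reliabilities. Each participant's region gets its voxels' median best layer.

For RSA, which needs multivoxel patterns, I will compute one minus Pearson's correlation for every sound pair, in each layer and each participant's region. I will choose the layer with the highest Spearman correlation to the region and score it on held-out sounds. Correlating each person's dissimilarities with the others' average gives the ceiling.

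Keeping only networks that outpredict a spectrotemporal filterbank, I will convert winners to depth, (index − 1)/(number of layers − 1), and average over participants.

Then comes the deciding check. I will correlate depths between metrics across network-region pairs, and within each metric between participant halves. Poor agreement between halves means noise. Good agreement between halves with much poorer agreement between metrics means metric dependence, which more scanning is unlikely to cure.

Under each metric, I will test regional differences with paired signed-rank tests across networks, confirm that permuting weights within layers removes the ordering, and plot primary against non-primary depth in adjacent panels, one point per network.

My table will name a layer outright only where the metrics agree. Other entries get metric labels. The headline may be just an ordering of regions, and even that would not establish shared computation.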